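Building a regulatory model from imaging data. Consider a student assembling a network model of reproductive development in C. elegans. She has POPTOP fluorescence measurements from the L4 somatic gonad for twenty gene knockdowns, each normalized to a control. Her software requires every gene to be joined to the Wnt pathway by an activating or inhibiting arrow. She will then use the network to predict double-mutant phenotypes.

Fluorescence alone cannot assign these arrows. Here POPTOP can rise with nuclear POP-1, and removing LIT-1, an activator, brightens it two- to threefold. One reversed arrow would corrupt every prediction that depends on it. Assign signs from gonadal GFP::POP-1 localization together with an independent, if indirect, output such as seam cell number. Nuclear accumulation plus a count below 16 per side supports a tentative activating arrow, however bright the knockdown. Leave unsupported connections unsigned. Because laboratories report differing outcomes, first test how reducing lit-1 moves the reporter under the same conditions.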